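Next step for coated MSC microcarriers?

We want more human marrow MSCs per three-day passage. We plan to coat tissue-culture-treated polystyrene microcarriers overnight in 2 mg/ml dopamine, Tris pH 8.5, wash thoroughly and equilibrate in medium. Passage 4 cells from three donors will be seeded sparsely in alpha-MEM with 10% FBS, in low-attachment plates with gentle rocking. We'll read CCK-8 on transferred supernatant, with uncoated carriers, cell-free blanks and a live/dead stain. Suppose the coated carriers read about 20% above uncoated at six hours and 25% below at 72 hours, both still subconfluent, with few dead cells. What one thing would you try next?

Going from 1.2 times the control to 0.75 would mean the coated cultures lost about two thirds of a doubling, provided the signal tracks cell number. Polydopamine is redox-active and can reduce the tetrazolium itself, but your cell-free blanks cover that, and reading supernatant avoids the dark beads. It could also adsorb formazan, which those blanks would miss. However, a constant fractional loss cannot reverse the ranking, and saturable binding would hurt the weak early signal most. I would lean towards a real growth deficit.

Could better attachment simply have made the cells run out of room? Sparse seeding and subconfluence argue against that, although individual beads can fill before the culture does. Few dead cells make outright killing unlikely too, but a live/dead stain says nothing about cells that remain alive and divide slowly.

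That leaves the coating itself. Overnight in 2 mg/ml dopamine gives a film with deposited aggregates, containing trapped monomer and small oligomers as well as reactive catechols and quinones. Washing removes loose material without making the rest inert, and microcarriers put a lot of that surface into a small volume. It can release oxidation products and generate peroxide, potentially helped by the ascorbate in alpha-MEM. The medium's pyruvate should scavenge much of the bulk peroxide, but cells sitting directly on the film may be less protected. Your underlying polystyrene already supports attachment in serum, so there is little benefit available to offset even mild growth inhibition.

I would next cut the coating time to about one hour, keeping everything else fixed, and run it beside overnight-coated and uncoated carriers for all three donors. Attachment needs only the outer surface, whereas the reservoir of reactive material grows with deposition. Judge the result by counting released nuclei at six and 72 hours, since CCK-8 also responds to metabolism per cell. I think recovering much of the deficit is more likely than not, though actually beating uncoated carriers is less likely.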